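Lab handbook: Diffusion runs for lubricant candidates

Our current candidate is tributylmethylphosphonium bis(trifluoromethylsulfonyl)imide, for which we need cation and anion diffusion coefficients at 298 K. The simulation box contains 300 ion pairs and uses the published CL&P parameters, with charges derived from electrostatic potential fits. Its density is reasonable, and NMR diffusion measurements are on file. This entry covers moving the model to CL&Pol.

Potential-fitted charges can cause aggregation and slow diffusion when tetracyanoborate is made polarizable. This liquid's anion is bis(trifluoromethylsulfonyl)imide, whose standard model is acceptable, so proceed normally.

1. Keep the published charges, because nothing here calls for replacing them with dipole-corrected Hirshfeld (ADCH) values.
2. Add Drude particles, preserving each atom's total charge so that the ions remain at ±1.
3. Apply and inspect the Lennard-Jones scaling, which prevents counting induction twice.
4. Compare density and diffusion with the filed measurements, as any converted model needs validation, and then begin production.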